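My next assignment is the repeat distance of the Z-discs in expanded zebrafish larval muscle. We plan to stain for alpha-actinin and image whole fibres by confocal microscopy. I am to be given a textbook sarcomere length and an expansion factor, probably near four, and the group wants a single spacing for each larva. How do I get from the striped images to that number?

I could look only around four times the textbook length, but that presumes sarcomeres follow the gel. Some structures do not match such predictions. In procyclic Trypanosoma brucei after formaldehyde/acrylamide expansion, corset spacing near the coverslip is about a quarter wider than predicted from electron microscopy, though cell length scales correctly. For muscle, I should assume neither a match nor that particular excess.

What I need above all is an unrestricted first look. I'll measure the gel factor, begin with 50–100 nm pixels and 100 nm z-steps, and average-project about ten regions parallel to the image plane, each spanning many stripes. Then I'll Fourier-transform them, survey all frequencies and select the strongest periodic band. Its inverse frequency is my repeat. An image rebuilt from that band should show most of the striation, unlike one rebuilt from the leftover frequencies.

Native lengths would need an independent sarcomere reference. I'll set the batch search around the band I find and give the group each larva's repeat in expanded micrometres, with its gel factor.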